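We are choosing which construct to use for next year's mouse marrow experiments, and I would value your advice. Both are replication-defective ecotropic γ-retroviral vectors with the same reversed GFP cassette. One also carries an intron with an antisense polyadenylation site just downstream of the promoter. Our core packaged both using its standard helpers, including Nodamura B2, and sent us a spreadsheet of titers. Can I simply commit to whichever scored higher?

Each titer reflects both the construct and its response to the helpers. B2 aids your plain vector by countering the effects of double-stranded RNA. The intron version prevents that RNA from forming, so B2 can instead depress its yield, skewing your ranking.

Have the intron version remade without B2, then compare it against the plain vector with B2. The penalty is not widely tested, so request at least three preparations each way, paired and DNA-balanced with empty plasmid. If the intron version still lags, check for competing backbone splice sites before rejecting it.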